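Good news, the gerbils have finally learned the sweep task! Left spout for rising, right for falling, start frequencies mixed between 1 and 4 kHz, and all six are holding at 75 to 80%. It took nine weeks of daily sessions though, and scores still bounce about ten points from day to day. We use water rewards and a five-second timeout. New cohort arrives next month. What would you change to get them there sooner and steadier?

Getting all six there is a good result. My main change would be to start easier and introduce the frequency variation gradually. After a few days of spout training, use one rising and one falling sweep spanning the same band, say 1.4 to 2.8 kHz over 300 to 500 ms. Add a little jitter as soon as an animal reaches 80% on two consecutive days, then widen it in half-octave steps on the same criterion. Don't linger on the fixed pair, or they'll learn starting pitch instead of direction.

From the outset, repeat trials after errors to discourage side habits, leaving those repeats out of the score. Requiring a brief centre hold, gradually lengthened to cover the sweep, also cuts impulsive guesses. Your timeout is reasonable as it is.

Some of the bounce is just sampling, since with 100 trials a steady animal will score within about eight points either side of its true level. Judge progress on three-day averages. Beyond that, thirst is the likeliest cause, so keep session times and daily water consistent, weigh daily, and check that both spouts deliver equal drops. If accuracy fades late in sessions, use smaller drops or stop sooner.

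Before the new cohort arrives, plot the current animals' choices against starting frequency. If low starts draw rising responses regardless of direction, that shortcut is probably holding them below 80%.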